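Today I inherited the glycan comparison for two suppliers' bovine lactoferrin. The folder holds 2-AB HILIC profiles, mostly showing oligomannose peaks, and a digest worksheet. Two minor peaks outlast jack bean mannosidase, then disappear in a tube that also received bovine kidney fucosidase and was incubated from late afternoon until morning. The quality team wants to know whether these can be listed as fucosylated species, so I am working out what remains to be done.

The fucosidase came from kidney and had all night to work on very little substrate. Such preparations can harbour up to around 0.2% β-N-acetylglucosaminidase, probably enough to uncap GlcNAc-ended glycans for mannosidase to finish off. That is only a suspicion here, but it means disappearance cannot prove fucose. I will set up a glucosaminidase-only tube and an enzyme-free control, watching for earlier elution as evidence of a cap. I will also request masses, and list either peak as fucosylated only if its composition includes fucose's 146.06 Da, whatever GlcNAc (203.08 Da) it carries.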